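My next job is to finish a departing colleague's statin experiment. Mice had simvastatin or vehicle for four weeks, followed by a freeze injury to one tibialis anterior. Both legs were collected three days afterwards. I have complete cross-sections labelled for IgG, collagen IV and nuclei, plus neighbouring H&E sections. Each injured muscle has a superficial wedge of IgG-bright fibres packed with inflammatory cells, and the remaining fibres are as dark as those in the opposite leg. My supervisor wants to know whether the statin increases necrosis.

A statin could plausibly affect the sarcolemma, so I should ask whether IgG is a fair marker of death here. It becomes misleading when permeability spreads beyond the lesion into fibres that retain their size, outline and peripheral nuclei and attract no inflammatory cells. Such fibres may recover, and including them would exaggerate death in the affected group.

In these muscles, though, everything outside the inflamed wedge is at background, with or without the drug. There is no such population to separate, and the standard count will do.

1. I'll have someone code the files so that I can't tell which mice had simvastatin.
2. I'll have the IgG cut-off for each treatment group fixed from its own uninjured legs, imaged with the same settings, and applied before I see the images.
3. I'll outline the fibres using collagen IV across the entire cross-section, correcting merged outlines and excluding folds. Sampling only the wedge would overstate the share of the muscle affected.
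4. I'll count fibres above the cut-off as necrotic, consulting the H&E wherever an outline is unclear. Any regenerating fibres or unreadable profiles will get their own tallies.
5. For every mouse, I'll work out percentage necrosis as 100 × necrotic fibres / all fibres in the section.
6. I'll trace the infiltrated wedge, record its area and divide the necrotic count by that area. This distinguishes a bigger lesion from one more densely filled with dead fibres, although a higher density could mean either more death or slower clearance.
7. I'll decode the files and compare the groups with the mouse as the unit, giving the difference and its confidence interval.

The material I already have is enough to answer the question about necrosis at day 3, so I can start outlining today.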